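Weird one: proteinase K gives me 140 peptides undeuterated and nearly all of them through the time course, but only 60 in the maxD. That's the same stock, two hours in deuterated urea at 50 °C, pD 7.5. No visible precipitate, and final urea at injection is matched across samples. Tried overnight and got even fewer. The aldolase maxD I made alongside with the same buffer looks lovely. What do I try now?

Proteinase K is almost certainly digesting itself. It stays active in warm urea, so molecules that unfold get eaten by those that haven't. That fits both the worse overnight result and the healthy aldolase.

Inactivate it before unfolding, since even 6 M guanidine may not stop it in time. Treat the stock with 2 to 5 mM fresh PMSF for 30 minutes, acidify to pH 2.5, and dry it. Redissolve directly in 6 M deuterated guanidine at about pD 2.5, matching the D2O fraction of your time course. The acid suppresses any enzyme the PMSF missed. Exchange is slow there, so compare 24 and 48 hours at room temperature and check that uptake has plateaued. Guanidine may shift your pepsin digest, so try an undeuterated sample first. If it does, use acidified deuterated urea, checking that the pD hasn't drifted upward.

PMSF binds covalently, so peptides containing the catalytic serine may vanish from their usual masses. Make a parallel acidified tube without PMSF, and take their maxD values from it if they survive.

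For quick confirmation, run a gel of the stock beside the old and new preparations. Precipitate with TCA first, because proteinase K also digests itself while warming in SDS. The intact band should fade with the old method and survive the new one. If it survives both, check whether your software is missing heavily shifted envelopes.

Should coverage stay poor, collect a peptic digest of the undeuterated protein, dry it, and deuterate the peptides. Inject through the usual flow path to keep back-exchange as comparable as possible.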